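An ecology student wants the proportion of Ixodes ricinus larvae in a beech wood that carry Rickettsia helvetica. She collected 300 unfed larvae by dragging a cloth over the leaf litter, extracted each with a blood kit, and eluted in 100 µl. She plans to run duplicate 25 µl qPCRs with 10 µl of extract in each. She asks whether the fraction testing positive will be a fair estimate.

The answer follows from what must happen for an infected larva to score positive.

First, target DNA must reach a well. If an eluate of volume V holds N copies and a total volume v is tested, the expected number sampled is Nv/V. Random sampling gives no copies with probability exp(−Nv/V), so detection is at best 1 − exp(−Nv/V).

Second, the reaction must work. Let f be the fraction of extracts that block this target at the chosen loading. If blocking is unrelated to infection, a true prevalence p gives an expected positive fraction of about p × (1 − f) × [1 − exp(−Nv/V)].

Third, decide whether f matters. It can be substantial at 5–10 µl when ticks have been removed from hosts, even if they are flat and purified with a blood kit. Some extracts then lose a target entirely while the others give normal Cq values. In that setting, one uses about 2 µl per reaction and validates it by counting spike failures for each target across 40–50 negative extracts.

Fourth, apply this to her collection. The larva is the first feeding stage, and hers were picked up unfed from leaf litter while still seeking their first host. The attachment associated with this inhibition has not happened, so it gives no reason to cut the volume. Taking f as near zero leaves only the sampling term.

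Fifth, compare volumes for a light infection of 20 copies. Her duplicates test 20 µl in total, giving 1 − exp(−4), or about 98% detection. Duplicates of 2 µl would give 1 − exp(−0.8), or about 55%.

She should keep 10 µl and report positives divided by larvae tested, with the usual binomial confidence interval. Reports on tick extract inhibition are not uniform, and she can check her kit by adding known target to a few negative extracts.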